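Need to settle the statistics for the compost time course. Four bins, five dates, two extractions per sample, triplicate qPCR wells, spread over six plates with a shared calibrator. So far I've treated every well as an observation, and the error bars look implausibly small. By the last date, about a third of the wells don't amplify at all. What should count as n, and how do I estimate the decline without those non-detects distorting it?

Your n is four bins, measured repeatedly. Extractions and wells are technical replicates, which is why your error bars shrank.

1. Correct plate differences with the calibrator and convert to log10 copies per gram dry weight.
2. Keep non-detects as left-censored at each extraction's detection limit. Dropping them flattens the decline, and substituting a constant biases it.
3. Fit a censored mixed model, for example in brms, with time fixed and random effects for bin, sample and extraction. Let slopes vary by bin, using weakly informative priors, and check for curvature.
4. As a simpler alternative, fit a censored slope per bin and report their mean with a t interval on three degrees of freedom.

Rerun a few late extracts diluted tenfold, since humic inhibition can mimic decline.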